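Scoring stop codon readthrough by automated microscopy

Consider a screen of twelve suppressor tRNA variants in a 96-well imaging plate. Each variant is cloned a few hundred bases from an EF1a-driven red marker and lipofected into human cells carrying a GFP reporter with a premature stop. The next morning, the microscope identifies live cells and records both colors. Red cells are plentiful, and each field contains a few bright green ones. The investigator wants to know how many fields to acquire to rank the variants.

Change the constructs before adding fields. A strong Pol II cassette, such as this marker, can suppress a Pol III tRNA gene on the same plasmid, leaving severalfold fewer cells with readthrough. The images look reassuring because marker expression and the brightness of the remaining green cells can be nearly normal. Reversing the cassette is unlikely to help.

Place each tRNA on a backbone free of Pol II cassettes, including mammalian resistance genes, and co-transfect the marker. For one variant, first compare the tRNA alone, the combined construct and the two-plasmid mixture at equal copy numbers, balancing mass with promoterless DNA. Add marker-only wells for background and a combined construct with an inactive marker promoter to control for size.

Image early and at the endpoint. Divide green cells by all live cells, and report intensity separately. The number of fields required is the desired green count divided by the product of that fraction and live cells per field. Evidence for the effect covers few conditions, so let this pilot confirm that separation preserves readthrough.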